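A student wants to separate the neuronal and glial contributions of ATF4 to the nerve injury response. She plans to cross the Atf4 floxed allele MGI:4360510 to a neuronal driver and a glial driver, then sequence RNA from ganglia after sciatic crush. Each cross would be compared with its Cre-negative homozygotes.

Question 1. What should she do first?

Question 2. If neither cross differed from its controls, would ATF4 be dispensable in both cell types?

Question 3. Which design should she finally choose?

Answer 1. She should blot ganglion ATF4 in about three Cre-negative homozygotes and three wild-type littermates, uninjured and 24 hours after crush, requiring increased p-c-Jun and a distinct wild-type band.

Answer 2. That would not follow. This line has at least one colony whose homozygotes lack detectable induction in injured ganglia without Cre. She should presume that neurons and glia are already deficient in every group.

Answer 3. If homozygotes match wild types, she can confirm Cre-dependent loss and proceed. Otherwise, she should use wild-type controls with cell-targeted knockdown or a validated allele.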